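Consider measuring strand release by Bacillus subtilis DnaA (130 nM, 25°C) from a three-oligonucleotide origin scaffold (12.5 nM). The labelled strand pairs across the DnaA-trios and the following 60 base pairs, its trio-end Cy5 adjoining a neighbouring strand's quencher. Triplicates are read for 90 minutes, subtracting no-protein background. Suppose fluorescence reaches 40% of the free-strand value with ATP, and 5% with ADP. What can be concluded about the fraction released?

Fluorescence here reports the separation of Cy5 from its quencher. Reading that as strand release works for short labelled strands, where opening a small region leaves too few base pairs to hold the strand on. Each scaffold is then either intact and dark or dissociated and bright, so normalising to free strand gives the fraction released.

This scaffold lacks that property. ATP-bound DnaA assembles from the DnaA boxes onto the trios, engaging one strand and opening the duplex locally. It is not a processive helicase, and the labelled strand has another 60 base pairs beyond the trios. At 25°C in ordinary assay buffer, that duplex is tens of degrees below its melting temperature and should essentially never dissociate in 90 minutes. Roughly ten DnaA molecules per scaffold can support local opening, but are unlikely to melt such a long additional stretch.

The dye, meanwhile, sits at exactly the end that opens. Unpairing or distorting the trios can move it away from the quencher while the strand stays attached. Nearby protein can also brighten Cy5, although a roughly twofold enhancement of a well-quenched baseline would not alone reach 40%. Local opening could readily supply the whole signal. Subtracting the no-protein background removes neither effect, and the ADP comparison does not distinguish opening from release, because both would depend on ATP.

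The results therefore support ATP-dependent opening or distortion near the trios, but do not measure the fraction released, which is probably near zero. Neither 40% nor the 35-point difference from ADP should be reported as release. Even the fraction opened is uncertain, since an open, tethered complex need not be as bright as free strand. Release should be tested by removing DnaA with SDS and proteinase K, then running a native gel beside intact scaffold and free strand. Tethered strands should zip back, requench and migrate with the scaffold. A release assay would need a much shorter duplex beyond the trios.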